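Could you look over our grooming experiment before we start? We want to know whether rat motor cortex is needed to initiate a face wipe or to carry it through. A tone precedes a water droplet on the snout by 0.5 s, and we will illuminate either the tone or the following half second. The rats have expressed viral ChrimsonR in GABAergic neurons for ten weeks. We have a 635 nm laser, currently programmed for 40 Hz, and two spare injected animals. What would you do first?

Use the spare rats to find the slowest train that silences the area. Fast trains can suppress cortex well beyond what channel and synaptic decay would suggest, so light during the tone could impair the wipe itself and mimic an initiation deficit.

1. Set 2 ms pulses at 2 mW from the cable tip, with 10 Hz as your first candidate. This comes from sparse mouse data and needs verifying in rats.

2. Record awake, with the optrode fiber 200–300 µm above the electrode tip. Give about 20 half-second trains apiece at 5, 10, 20 and 40 Hz, keeping 4 s before and several seconds after each.

3. Score suppressed cells as one minus their train-to-baseline firing ratio, and inspect breakthrough spikes, rebound and recovery.

4. Adopt the lowest frequency that scores close to one and wears off very early in the wiping window. If none does, adjust power and width. Do not count on fading the light to shorten the inhibition.

5. Mix in light between trials as a behavioral control, while relying on the recordings to establish timing.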